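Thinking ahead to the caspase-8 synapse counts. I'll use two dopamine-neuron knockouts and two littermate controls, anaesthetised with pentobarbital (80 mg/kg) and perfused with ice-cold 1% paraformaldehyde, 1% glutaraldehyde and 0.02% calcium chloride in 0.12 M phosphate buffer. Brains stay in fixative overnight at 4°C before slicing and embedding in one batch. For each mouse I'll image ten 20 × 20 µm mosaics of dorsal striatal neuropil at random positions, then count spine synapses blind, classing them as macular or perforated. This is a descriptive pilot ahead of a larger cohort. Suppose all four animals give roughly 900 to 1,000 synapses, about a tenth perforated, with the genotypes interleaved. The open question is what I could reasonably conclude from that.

These are profile counts from single sections, so larger synapses are more likely to be hit, and a perforated synapse looks macular whenever the cut misses its gap. That affects the absolute figures, but both genotypes are sampled and scored alike. To conceal a large change in number, synapse size would have to shift the opposite way by a matching amount, and nothing here suggests that.

The yield is plausible for striatal neuropil, at roughly 0.24 profiles per µm² over 4,000 µm² per mouse. Counting noise alone is roughly 3% for each total and 10% for the hundred or so perforated profiles, so the spread between animals is unremarkable.

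I could reasonably conclude that the pilot shows no obvious genotype difference in dorsal striatal spine synapse profile density or in the perforated fraction. A gross change, such as a halving or doubling, looks unlikely, while two mice per group leaves modest effects open. I'll report each animal's values descriptively and take the same protocol into the larger cohort, with the mouse as the unit of analysis.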